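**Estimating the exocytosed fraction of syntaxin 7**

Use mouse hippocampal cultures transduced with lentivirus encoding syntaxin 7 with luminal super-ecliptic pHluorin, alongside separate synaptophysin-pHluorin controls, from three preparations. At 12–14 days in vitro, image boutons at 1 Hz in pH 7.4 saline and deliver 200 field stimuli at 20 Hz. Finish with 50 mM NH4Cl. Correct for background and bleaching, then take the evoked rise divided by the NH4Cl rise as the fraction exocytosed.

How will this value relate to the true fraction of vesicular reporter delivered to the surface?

If your number proved wrong despite good synaptophysin responses, I would look for something peculiar to syntaxin 7. It is an endosomal SNARE, and pHluorin reports pH, so fusion with a neutral internal compartment could mimic exocytosis. That would require a neutral compartment in the bouton to receive a substantial share of the reporter within ten seconds of stimulation and remain neutral. Endosomes are acidic, and fusion with the ER is not a recognized route for these vesicles. Surface delivery is much the likelier source, and a brief pH 5.5 wash with an impermeant buffer would confirm it if needed.

The other unseen step is retrieval during the train, since reporter that has already reacidified is missing from the peak. Assuming time constants of roughly 15 seconds for endocytosis and 4 seconds for reacidification, a ten-second train loses about 15%. Warmer conditions or faster retrieval would increase that, but a severalfold error is unlikely with so short a train.

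Your value should therefore be a reasonable, slightly low estimate of the fraction delivered to the surface, probably by roughly 10–30%. Measure both rises from the prestimulus baseline, which removes reporter already on the surface. The denominator covers all acidic reporter in the bouton, including endosomes, so report it as a fraction of that pool. The plan stands, and a bafilomycin run would measure the shortfall if you need a tighter figure.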